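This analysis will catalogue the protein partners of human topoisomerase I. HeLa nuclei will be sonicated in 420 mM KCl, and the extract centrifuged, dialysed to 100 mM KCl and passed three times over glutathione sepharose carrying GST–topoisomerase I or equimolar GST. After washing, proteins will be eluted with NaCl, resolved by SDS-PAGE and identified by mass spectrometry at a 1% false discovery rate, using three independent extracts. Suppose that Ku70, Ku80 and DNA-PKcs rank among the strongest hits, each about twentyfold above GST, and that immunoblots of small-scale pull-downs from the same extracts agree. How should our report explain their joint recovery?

Report them as co-recovered with topoisomerase I, quite possibly through DNA, without yet calling them protein partners. Sonication produces DNA fragments that survive centrifugation and dialysis, and nothing here removes them. At 100 mM KCl, topoisomerase I can hold those fragments while Ku loads onto their ends and recruits DNA-PKcs, explaining all three hits together. GST binds little DNA, so bridging could easily give twentyfold enrichment. The replicates and immunoblots would share the same artefact.

We will repeat the pull-downs with Benzonase and magnesium, confirming digestion, and separately with ethidium bromide. Loss of the trio would indicate DNA dependence, while persistence would support a protein-mediated association.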